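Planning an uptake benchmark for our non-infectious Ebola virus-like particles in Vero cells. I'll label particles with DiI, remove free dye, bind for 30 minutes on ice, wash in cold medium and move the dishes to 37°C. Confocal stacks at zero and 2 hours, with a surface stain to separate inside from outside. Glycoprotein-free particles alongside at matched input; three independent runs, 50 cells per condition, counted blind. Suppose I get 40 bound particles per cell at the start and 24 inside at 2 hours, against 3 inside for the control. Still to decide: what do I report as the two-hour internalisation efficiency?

Report a two-hour internalisation efficiency of 60%, from 24 particles inside per cell divided by 40 bound at time zero. Calculate it separately for each run and give the mean and standard deviation of the three values, since the runs are the independent replicates.

The starting bound count is the right denominator because the cold wash removes free particles, leaving a defined pool to follow. The other 16 per cell may have stayed on the surface or detached. Dividing by only those still associated with the cell at two hours would leave out the losses and inflate the figure.

Could the time on ice itself change uptake? Cold stiffens membranes, halts endocytosis and depolymerises some microtubules. To shift this endpoint much, those effects would have to persist through a good part of the incubation. After only 30 minutes of chilling, membrane fluidity returns as the dish warms, and the cytoskeleton and endocytosis recover within minutes, roughly 5 to 15. That lag could matter for a ten-minute measurement, but it is a small part of 120 minutes, and both particle types get the same treatment. The cold binding step can stay as planned.

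The glycoprotein-free control gives 3 internal particles per cell against 24, an eightfold difference at matched input, so most of the uptake depends on the glycoprotein. That comparison includes its contribution to both attachment and internalisation. I'll show it alongside the main result without subtracting it, and use the control's own time-zero count for any control percentage.

Wording for the report: "After binding on ice, 60% of bound particles were internalised within 2 hours at 37°C (24 of 40 per cell), compared with 3 internalised particles per cell for glycoprotein-free controls at matched input (three independent runs, 50 cells per condition, counted blind)."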